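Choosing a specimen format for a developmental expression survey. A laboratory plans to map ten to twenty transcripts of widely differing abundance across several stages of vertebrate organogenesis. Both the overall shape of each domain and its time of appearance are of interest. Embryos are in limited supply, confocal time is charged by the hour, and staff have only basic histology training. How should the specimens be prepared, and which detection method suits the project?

Use whole mounts with multiplexed HCR RNA fluorescence in situ hybridisation. Whole mounts preserve domain shape without skilled sectioning, and three or four genes per embryo conserves material.

Fix in 4% paraformaldehyde overnight at 4°C, dehydrate into methanol and store at minus 20°C. Bisect or dissect older specimens, beyond about mouse E11.5, and titrate proteinase K by stage. Hybridise overnight at 37°C with 4 to 16 nM probe, then amplify overnight at room temperature with 60 nM of each hairpin.

Give scarce transcripts 30 or more probe pairs and the far-red channel, leaving the autofluorescent green channel for abundant ones. Include a shared landmark gene in each panel and a no-probe control, and aim for three embryos per panel and stage.

Screen on a widefield microscope, then clear the best specimens in fructose-glycerol for confocal imaging at 10x or 20x.

Other methods are better in particular cases:

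- Chromogenic whole-mount staining with DIG probes is cheapest and needs only a stereomicroscope, but usually takes one embryo per gene.
- HCR on 100 to 200 micron vibratome slices suits large or opaque late stages.
- HCR on fresh-frozen sections suits dating weak transcripts in facial mesenchyme, where whole mounts can miss early expression even when other tissues stain well. If such onsets matter, freeze a few embryos unfixed in OCT and have a histology core section the stages that looked negative.
- RNAscope on sections suits very rare transcripts, at a higher cost.

Pilot one panel before committing the collection. Stage by somites or morphology, and report onset as first detection in the preparation used, since scarce transcripts can seem to start late.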